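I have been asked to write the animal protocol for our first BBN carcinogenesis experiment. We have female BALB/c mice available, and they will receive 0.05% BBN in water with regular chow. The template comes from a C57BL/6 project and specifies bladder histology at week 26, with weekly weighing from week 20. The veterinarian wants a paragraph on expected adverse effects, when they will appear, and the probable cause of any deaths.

I cannot borrow that timeline. Late bladder tumors and few early deaths describe C57BL/6 females. For BALB/c females, I will name invasive urothelial carcinoma of the renal pelvis or ureter as the probable cause of weight loss and death, pending necropsy. I expect upper tract cancer in around 85–90% of evaluable mice at 17–20 weeks, and bladder cancer in less than 20%. Obstruction and kidney failure are possible mechanisms, but neither is proven.

Starting to weigh at week 20 would be far too late, since something like a third could already be gone. I will begin checks for weight loss, hunching, and hematuria in month one, track drinking, set humane endpoints, and finish around week 17.

Bladder slides alone would make cancer deaths resemble nonspecific poisoning. Every necropsy, scheduled or otherwise, will therefore include sections of both renal pelves, both complete ureters, and the bladder.

I will specify one chow, because a feed change can relocate the disease. The supporting evidence is narrow, so I will request a pilot. If we really want bladder cancer, we should order C57BL/6 males.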